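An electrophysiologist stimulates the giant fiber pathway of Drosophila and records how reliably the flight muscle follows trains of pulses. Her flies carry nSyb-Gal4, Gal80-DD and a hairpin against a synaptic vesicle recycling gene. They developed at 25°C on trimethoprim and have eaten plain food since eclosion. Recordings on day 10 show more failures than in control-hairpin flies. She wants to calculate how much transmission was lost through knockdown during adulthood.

Any deficit relative to controls combines what existed at emergence with what accumulated afterward. Thus, approximately, adult loss = deficit(day 10) − deficit(day 1).

One recording age suffices only if the last term vanishes. At 25°C it may be large, because stabilized Gal80-DD incompletely blocks Gal4. Subtraction alone also falls short, since damaged circuits may deteriorate differently.

Therefore, minimize that term: rear at 18°C on 1 mM trimethoprim, switching to plain food at 25°C upon eclosion. Verify normal day-1 transmission, climbing and synaptic morphology, because reporters and eclosion counts can miss residual leak.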